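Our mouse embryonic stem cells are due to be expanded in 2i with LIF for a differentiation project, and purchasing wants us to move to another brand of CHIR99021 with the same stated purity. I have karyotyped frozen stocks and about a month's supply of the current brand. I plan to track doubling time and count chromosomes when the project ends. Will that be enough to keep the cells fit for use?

Compare karyotypes in the two brands before moving any working cells. Divide one unexposed, karyotyped vial between them at your usual dose, passage every 48 hours at least three times, and score about 55 metaphases each, preferably blind. Put a 95% confidence interval on the difference in euploidy.

In rat ES cells, a change of source can make half or more of the cells aneuploid within a few passages while growth looks normal. That isn't established for mouse cells, but it is worth checking, since doubling times could miss it and a final count would come too late.

The cause is unsettled. A harmful product can contain related compounds undetected in a good one. These might add to GSK3 inhibition and disturb chromosome segregation, or a contaminant might act by another route. Your comparison cannot tell these apart, and you would act the same way under either.

Repeat an ambiguous result with another thaw and more spreads. Stay with the current brand until the alternative meets your euploidy requirement and the interval rules out a loss you couldn't accept.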